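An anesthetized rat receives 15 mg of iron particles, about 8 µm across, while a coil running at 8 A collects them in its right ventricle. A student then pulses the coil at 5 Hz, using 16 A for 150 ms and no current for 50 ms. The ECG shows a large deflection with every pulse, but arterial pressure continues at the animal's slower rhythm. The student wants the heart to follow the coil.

**Which setting should change first, and why?**

The timing should change to 40 ms at 16 A followed by 160 ms at zero. The present gap is probably too short for particles to loosen and then accelerate into the wall. Excitation seems to depend on that impact, so simply pressing harder with more current is unlikely to help.

**Would a few amperes during the longer gap usefully prevent washout?**

No. That would retain particles while suppressing nearly all capture. The field must disappear for most of the cycle, which calls for a measured current of zero and a low-coercivity core. The student should accept particle loss and expect pacing to last seconds, perhaps up to twenty.

**How can the student tell whether timing was the fault?**

The student should change it without giving more iron and count pressure beats locked to the pulses. ECG deflections can be coil artifacts. If capture appears, particles were there all along. This check matters because the suggested timing rests on limited evidence and is not a proven optimum.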